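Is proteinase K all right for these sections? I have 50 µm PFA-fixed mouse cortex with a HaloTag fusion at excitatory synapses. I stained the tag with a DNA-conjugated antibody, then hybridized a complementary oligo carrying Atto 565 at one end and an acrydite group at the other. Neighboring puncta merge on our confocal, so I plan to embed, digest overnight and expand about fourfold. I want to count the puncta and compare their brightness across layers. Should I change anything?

Best answer: Go ahead with the digestion.

Softening threatens an intensity measurement when a dye's only connection to the gel runs through a protein, as with an ordinary HaloTag ligand. Protease or hot SDS can then release it. In that situation, if twofold is enough, lightly anchored brain sections in a high-acrylamide, low-acrylate gel can go straight into water unsoftened, although labs have mixed results and a trial section is needed.

Your dye sits on an acrydite oligo. The acrydite joins the polymer during gelation, and proteinase K does not cut DNA, so the dye stays put after the antibody is digested. You also need softening to reach fourfold evenly.

1. Prepare the usual monomer solution of 8.6% sodium acrylate, 2.5% acrylamide, 0.15% bis-acrylamide and 2 M NaCl in PBS, and equilibrate the stained sections in it on ice.
2. To a fresh, cold aliquot, add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and, last, 0.2% APS. Soak the sections for 30 minutes at 4°C.
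3. Polymerize them in humidified chambers for 2 hours at 37°C.
4. Trim the gels and digest overnight at room temperature with 8 U/ml proteinase K in 50 mM Tris at pH 8, 1 mM EDTA, 0.5% Triton X-100 and 0.8 M guanidine hydrochloride.
5. Wash in excess water, changing it about every 20 minutes until the gels stop growing.
6. Mount them on poly-L-lysine-coated glass and image every layer with identical settings.
7. Segment the puncta, subtract local background and sum the fluorescence within each.

Take one section through first, measuring landmark spacing before and after and looking for tears. Fourfold expansion spreads the dye through about 64 times the volume, so expect much dimmer voxels even with good retention.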